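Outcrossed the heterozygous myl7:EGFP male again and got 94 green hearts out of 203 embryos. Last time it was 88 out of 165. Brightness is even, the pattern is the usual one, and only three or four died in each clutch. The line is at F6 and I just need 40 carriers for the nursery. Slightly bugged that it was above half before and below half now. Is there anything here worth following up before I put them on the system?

There's nothing to follow up, so go ahead and put them on the system. Your clutches are 46% and 53% green, and with that many embryos, chance alone will usually give you anything from about 43% to 57%. Together they come to 182 out of 368, or 49.5%, just what you'd expect from a heterozygous male with a single insertion locus. You should land above half about as often as below it.

Pick carriers with normal hearts and inflated swim bladders. If you want 40 to reach adulthood and have the space, put in about 50 to cover ordinary nursery losses.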